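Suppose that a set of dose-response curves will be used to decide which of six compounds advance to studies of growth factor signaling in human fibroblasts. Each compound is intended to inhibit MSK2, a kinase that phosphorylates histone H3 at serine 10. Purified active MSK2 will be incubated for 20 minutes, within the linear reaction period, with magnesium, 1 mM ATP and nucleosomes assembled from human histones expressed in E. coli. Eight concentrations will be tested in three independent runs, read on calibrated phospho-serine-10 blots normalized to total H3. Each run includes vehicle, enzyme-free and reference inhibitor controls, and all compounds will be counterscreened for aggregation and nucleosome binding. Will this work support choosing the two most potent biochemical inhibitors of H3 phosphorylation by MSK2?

At 1 mM ATP, competitive inhibitors will look weaker than they would near the enzyme's Michaelis constant. All six face the same enzyme and ATP concentration, however, so those competing with ATP shift by the same factor and keep their order. A compound with another mechanism could gain ground, but cells also contain millimolar ATP, making that a relevant advantage for the fibroblast work.

Histones made in E. coli lack the modifications found in human chromatin, and I wonder whether that distorts the readout. Acetylation or methylation near serine 10 can alter both kinase activity and antibody recognition. Here, though, every reaction receives the same unmodified substrate, with no existing phosphate and no neighboring marks to mask the epitope. That makes new phosphorylation easier to measure. MSK2 can also phosphorylate serine 28, but it uses the same active site, so serine 10 is a suitable reporter.

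Could a compound reduce the signal without inhibiting the kinase directly? It might coat the nucleosomes or trap enzyme in aggregates, and both are covered by the counterscreens. Optical interference is implausible because electrophoresis separates the compounds from H3 before detection. Conversely, a compound that only prevents MSK2 activation would be missed with already active enzyme, but the stated choice concerns inhibition of H3 phosphorylation itself.

My last concern is whether blots can resolve the ranking. Saturated bands or exhausted substrate would compress differences from vehicle, but calibration and the linear reaction period address both, and total H3 corrects loading. Eight concentrations in three runs, with a reference inhibitor to reveal drift, should separate severalfold differences in potency. A near tie might remain, in which case either compound would be a reasonable pick.

Yes, I am fairly confident that these curves will support choosing the two most potent biochemical inhibitors under these conditions. The experiment can proceed as described.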